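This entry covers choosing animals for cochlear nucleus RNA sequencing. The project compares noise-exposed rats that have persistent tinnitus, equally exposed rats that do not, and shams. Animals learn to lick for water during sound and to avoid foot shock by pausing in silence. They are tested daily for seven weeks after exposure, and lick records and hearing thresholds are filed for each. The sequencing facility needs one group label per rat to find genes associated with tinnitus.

The usual first thought is to test without shock and label every rat that exceeds baseline as positive. However, unpunished suppression weakens even in shams. Unaffected rats then enter the tinnitus group and dilute the expression differences, which deeper sequencing cannot repair.

1. **Carry the final training shock schedule and current through all seven weeks in every group.** This matters most, because limited punishment stabilizes controls without necessarily erasing tinnitus-like licking.
2. Randomize about 200 sound trials across five bands with 50 silent trials, each lasting eight seconds. Reward every third sound lick and no silent licks, so that only sound predicts water.
3. Find each rat's lowest one-second shock that breaks contact, usually 0.25–0.75 mA. Leave the first two seconds of silence unpunished, giving it time to stop.
4. By final training, shock at most half of silent licks, with ceilings of two per preceding band and ten per session. These limit the pressure to relearn.
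5. Compute licks per silent trial by preceding band, since pooling can hide a narrow effect. Discard lick-free runs starting with a sound trial, because idleness resembles suppression.
6. Take the upper limit of four stable baseline sessions, about one lick per trial, as the cutoff for normal variation.
7. Label a rat positive if at least one band stays consistently above it through weeks five to seven. Earlier labels would include temporary cases.
8. Require shams within the cutoff, unchanged sound licking, and comparable thresholds in positives and negatives. Otherwise, gene differences may reflect motivation or deafness.
9. Confirm that negatives can respond by testing three hours after salicylate, 350 mg/kg intraperitoneally, with a saline control. Licking in silence should rise and settle within five days. Salicylate can alter gene expression, so match dosing and washout across groups.

These labels describe behavior, and some negatives may have relearned. Support comes from awake, bilaterally exposed males, so check incidence under other conditions before budgeting libraries.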